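Can a cell be too badly affected to show up? In fly larval tissue, a long pulse of genetically triggered killing, followed by recovery, leaves a stress reporter bright in survivors and faint in dying cells. It looks as though only survivors respond, probably because advanced death depletes the reporter.

My immunology reading has something similar. After vaccination against a self antigen, probes that bind T cell receptors can find fewer specific cells in a tumour than a cytokine assay does. The impaired cells probably have receptors too sparse or weak to hold the probe. The mechanisms differ, but in each case detection depends on the condition under study.

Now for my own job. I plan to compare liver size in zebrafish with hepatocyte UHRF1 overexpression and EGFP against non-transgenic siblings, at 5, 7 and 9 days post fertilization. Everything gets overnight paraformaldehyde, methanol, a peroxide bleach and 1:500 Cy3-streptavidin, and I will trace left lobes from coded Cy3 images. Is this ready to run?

My outline depends on the contents of the very cells I am disturbing. If they stop holding what I stain for, I will record them as missing. Streptavidin needs hepatocyte biotin much as the probe needs receptors, and UHRF1 livers are known to lose this staining between days 5 and 7, probably as liver functions decline. Siblings still stain. I would exaggerate shrinkage, and discarding blank larvae could cost me every older transgenic.

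So identical staining won't make the areas comparable, and I need the EGFP. I'll drop the bleach and check that fluorescence survives fixation and methanol, using anti-GFP if it doesn't. I'll image both channels at every age and trace day 5 transgenic lobes independently in each. If the area ratio stays close to one across liver sizes, I'll use EGFP for transgenics and streptavidin for siblings throughout.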